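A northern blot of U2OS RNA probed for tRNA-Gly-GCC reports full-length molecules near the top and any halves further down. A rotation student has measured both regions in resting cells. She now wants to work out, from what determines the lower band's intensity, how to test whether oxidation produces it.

Halves reflect cutting minus repair and decay. Cutting rises when RNases leave their inhibitor RNH1. Repair, probably performed by RTCB ligase, falls when oxidation inhibits that enzyme. Peroxide only inhibits RTCB, so little accumulates. Arsenite only releases RNases, giving modest cleavage that the antioxidant N-acetylcysteine cannot prevent. Menadione changes both terms, giving a strong band that N-acetylcysteine abolishes.

It follows that she should apply 100 µM menadione for 2 hours, with and without 5 mM N-acetylcysteine, beside matching vehicle controls. Because reports conflict and thiols react with menadione, she should confirm suppression using a non-thiol antioxidant too.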